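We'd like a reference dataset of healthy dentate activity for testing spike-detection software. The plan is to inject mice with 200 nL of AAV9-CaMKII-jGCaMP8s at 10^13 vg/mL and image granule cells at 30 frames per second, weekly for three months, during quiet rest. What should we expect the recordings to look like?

You're loading living cells heavily with a measuring agent and treating the output as natural. At high doses, such agents can alter the very function being measured. Bacteria flooded with unlabelled metal to reveal tracer export can release tracer more slowly, possibly because the overload inhibits them.

Your heavy load is the indicator, and here the error is known to be excess activity. Expect sparse firing, possibly interrupted by huge, prolonged population events, which your software would learn as healthy.

Strong granule cell expression of jGCaMP8s or GCaMP6s can cause generalized seizures, and jGCaMP8s can be fatal. Seizures cluster at weeks six to eight and then mostly subside, so a calm final session proves little. Switch to the less sensitive GCaMP6f, which rarely causes them, and find the lowest usable dose in a three-month pilot with implants and weekly 24–48-hour video-EEG.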